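A millilitre of ammonia in methanol will strip two alcohol markers almost completely from a silica-based cartridge. When the markers come from newborn stool, unfortunately, it strips off interfering substances too. Analysts need more selective solvents, something that pure standards would never tell them.

Someone preparing a rapid nanopore library may add extra DNA extract to meet the recommended mass, and get a poorer library for it. The buffer holding the DNA reportedly inhibits the reaction, perhaps because it contains azide. Both procedures are undermined by what is delivered together with the target.

**Exercise**

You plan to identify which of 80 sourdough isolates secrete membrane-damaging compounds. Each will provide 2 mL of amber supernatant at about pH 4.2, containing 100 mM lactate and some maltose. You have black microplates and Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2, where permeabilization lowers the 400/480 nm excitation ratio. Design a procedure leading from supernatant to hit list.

**Solution**

The compounds sought arrive in a complex liquid, whose other components may depress a response that works well with standards. The acidic, lactate-rich broth is the equivalent of the stool residue or the DNA's buffer, and pHluorin2 is the vulnerable step. Even diluted 1:1 in this MES, such broth can dim fluorescence and eliminate both excitation peaks. The mechanism is unknown. Analogy would suggest only missed producers, but this ratio can give false hits as well.

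Here pH adjustment takes the place of purification. Bring supernatants to pH 6.2 with NaOH, mix 1:1 with cells, and incubate for 30 minutes. Include sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer controls. Measure 520 nm emission with excitation at 400, 440 and 480 nm. In every well, require the 440 nm value to be below the mean of its neighbours, and otherwise check the pH and repeat. Scale valid ratios from nisin (0% intact) to medium (100%), and list those at 50% or less as hits.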